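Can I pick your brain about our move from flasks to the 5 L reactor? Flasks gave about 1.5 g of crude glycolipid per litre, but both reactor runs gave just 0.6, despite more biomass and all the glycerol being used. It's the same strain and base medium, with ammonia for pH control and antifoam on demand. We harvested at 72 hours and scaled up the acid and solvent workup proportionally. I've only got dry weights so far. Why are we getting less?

My best bet is that the ammonia kept the culture supplied with nitrogen, so glycerol went into cells. Glycolipid production usually rises once nitrogen runs out, as it probably did in your flasks.

1. Measure ammonium in retained supernatants. If it persists in the reactor, switch to NaOH or KOH, keep the flask C:N ratio and feed glycerol after growth slows.
2. Foam may have carried product away. Extract any trap contents and wall deposits.
3. Extraction may be poorer because of different buffering or antifoam. Measure the pH, aiming for about 3 for rhamnolipids, since too much or too little acid can trap them in a layer between the phases. Re-extract any such layer along with the water, which may itself hold little.

Compare both extracts by TLC alongside antifoam, since crude weights include other material. Next run, sample every 12 hours for ammonium, glycerol and product, in case the titre peaks before 72 hours.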